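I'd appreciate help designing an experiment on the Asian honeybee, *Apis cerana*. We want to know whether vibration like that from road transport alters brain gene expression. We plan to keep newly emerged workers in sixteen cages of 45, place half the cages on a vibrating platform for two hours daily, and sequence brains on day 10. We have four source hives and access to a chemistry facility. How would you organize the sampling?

I would first find out whether your ten-day-olds form one physiological group. Western honeybee workers in cages do not. By day 8 they have diverged into nurse-like and forager-like states, even when kept in the dark, and approximately ten times as many brain genes differ by state as by gut microbiota treatment. This is known for laboratory bees aged 8–15 days in groups of about 20–100. Your design fits those conditions, but your species needs its own check. If it behaves similarly, an accidental excess of one state could be mistaken for a vibration effect, or cancel one, despite matched ages.

1. On day 10, take bees at random from all sixteen cages, including spares. Broad sampling matters because the forager-like share varies among cages in western honeybees.
2. Gather nurses and returning pollen foragers from your four hives as standards.
3. Note body and gut weights, and grade the hypopharyngeal glands blind. Store each numbered brain and carcass at −80°C.
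4. Ask the facility to soak each gutted thorax and abdomen in hexane for ten minutes, reduce the extract to about 100 µL, and profile its hydrocarbons by gas chromatography–mass spectrometry.
5. Cluster relative peak areas from cage and hive bees together, using Euclidean distances and Ward's criterion. Look for caged bees dividing between the two standards, allowing for intermediates. Lighter bodies and guts and more degenerated glands, on average, would back up a forager-like label.
6. If they divide, try assigning states before selecting brains, and give the vibrated and still groups matching proportions.

Will this definitely improve your experiment? I can't promise that. Hydrocarbon classification is dependable in western honeybees, and your hive standards will show whether it separates nurses from foragers in yours. Balancing is just a sensible thing to attempt. It requires additional bees, and should vibration itself change state, it will erase that part of the response. Book the hydrocarbon run first, and if it shows two states, sequence a small balanced subset next.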